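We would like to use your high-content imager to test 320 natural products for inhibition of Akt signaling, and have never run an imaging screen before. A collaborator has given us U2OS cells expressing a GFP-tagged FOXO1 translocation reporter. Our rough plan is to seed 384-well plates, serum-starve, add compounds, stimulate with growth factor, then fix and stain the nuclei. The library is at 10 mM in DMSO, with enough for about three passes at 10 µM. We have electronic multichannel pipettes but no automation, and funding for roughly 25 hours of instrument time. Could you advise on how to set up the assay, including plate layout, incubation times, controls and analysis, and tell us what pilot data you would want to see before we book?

I would pilot without starvation, since serum keeps FOXO1 cytoplasmic and inhibitors drive it nuclear. If the response is weak, starve for four hours, pretreat for one, then add 100 ng/mL IGF-1. Other kinases may drive some early export, though this is uncertain in U2OS, so try fixing at 30 and 90 minutes and choose a time when MK-2206 fully blocks the response.

Seed 2,500 cells per well overnight. Put compounds in columns 3 to 22, with alternating 0.1% DMSO and 1 µM MK-2206 controls outside. Dose from an intermediate dilution for one hour, fix in 4% formaldehyde for 15 minutes and stain with Hoechst.

Image four fields at 10x, budgeting an hour per plate. Score median nuclear/cytoplasmic ratios, flagging cell loss and autofluorescence. Screen twice, reserving the remainder for dose responses and phospho-Akt, since export inhibitors also score.

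Before booking, please send sample images and control plates from two days showing Z′ above 0.5.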